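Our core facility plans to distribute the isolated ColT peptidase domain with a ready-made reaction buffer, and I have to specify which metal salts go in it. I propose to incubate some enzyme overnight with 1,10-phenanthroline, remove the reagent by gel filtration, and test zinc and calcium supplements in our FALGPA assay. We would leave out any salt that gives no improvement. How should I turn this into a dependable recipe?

Change the stripping reagent to EDTA before applying that rule. Phenanthroline-treated ColT peptidase domain fails to respond to zinc, calcium or their mixture, so you could ship a buffer missing two useful ingredients. EDTA-treated domain responds to the mixture, though hardly to either salt separately.

Recovery is not consistent across laboratories, so qualify the procedure in your facility:

1. Hold enzyme overnight at 4 °C in 10 mM EDTA, in 10 mM phenanthroline and without chelator, at equal solvent content.
2. Exchange into 250 mM Tricine, 400 mM NaCl, pH 8.2, and adjust to 0.1 mg/ml.
3. Supplement portions with 10 µM ZnCl₂, 10 mM CaCl₂, both or neither for half an hour at 4 °C.
4. Assay at 25 °C with matching supplements, using unstripped enzyme plus both salts as the reference.

Considerable activity will remain without supplements, so count only gains above that level. Base the recipe on a treatment that permits recovery. If the pair restores activity there, put both salts in the buffer.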